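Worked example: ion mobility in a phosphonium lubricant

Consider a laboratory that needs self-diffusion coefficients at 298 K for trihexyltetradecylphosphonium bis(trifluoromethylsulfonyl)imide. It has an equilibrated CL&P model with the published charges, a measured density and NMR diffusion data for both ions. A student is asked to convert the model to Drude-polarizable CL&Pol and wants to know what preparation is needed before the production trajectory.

Keep the published charges and carry out the normal conversion. Charge replacement is called for with tetracyanoborate, where CHELPG values can cause anion clustering and severalfold slower diffusion after polarization is added. Atomic dipole moment corrected Hirshfeld charges are the remedy in that case. The anion here is bis(trifluoromethylsulfonyl)imide, whose polarizable model is acceptable without that change.

Attach Drude particles to the heavy atoms so that each core and its Drude retain the original atomic charge. Apply the usual short-range damping and Lennard-Jones scaling, and check that the generated pair coefficients are the intended ones. Equilibrate at 298 K and ambient pressure with a thermostat that keeps the Drude motion cold.

Next, calculate each ion's mean squared displacement from unwrapped centre-of-mass coordinates. Its diffusion coefficient is one sixth of the slope in the region where that quantity grows linearly with time, which may require a long trajectory in so viscous a liquid. Compare density and diffusion with the measurements, as for any new simulation, and report uncertainties from independent runs.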